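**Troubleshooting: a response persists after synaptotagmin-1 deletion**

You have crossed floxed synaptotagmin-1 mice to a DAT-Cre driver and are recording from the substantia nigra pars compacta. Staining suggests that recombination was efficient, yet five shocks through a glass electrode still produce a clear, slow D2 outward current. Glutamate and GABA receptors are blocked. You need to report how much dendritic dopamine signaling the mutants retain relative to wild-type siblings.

Most people first compare sulpiride-sensitive amplitudes. However, shocks also activate intact norepinephrine axons, whose D2 current is equally sulpiride-sensitive. It is a small share in wild types but can approach half in mutants, exaggerating what they retain.

Instead, take a baseline, then inhibit those axons in each genotype with eight minutes of the α2 agonist UK14,304 at 1 µM. Measure the remaining peak, and make sure that 1 µM idazoxan restores the response, ruling out deterioration. Divide the mutant mean by the wild-type mean, using only peaks obtained under UK14,304.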